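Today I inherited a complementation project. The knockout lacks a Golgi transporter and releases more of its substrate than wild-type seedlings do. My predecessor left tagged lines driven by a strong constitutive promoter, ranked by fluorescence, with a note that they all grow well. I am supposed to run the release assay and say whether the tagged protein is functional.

What would high release tell me in these lines? An inactive fusion would leave solute in the lumen to be secreted. An active one, heavily overproduced, could partly reach the cell surface and probably export solute there. I could get the same counts either way, and neither good growth nor mostly Golgi fluorescence rules out the second route.

So the job really needs native-promoter lines, at least two, with transcripts checked against wild type. I will run them beside wild type, the knockout and the inherited lines, using about two hours of tracer loading, a cold wash and a chase in unlabeled solute. My readout is the medium's share of the combined medium and tissue counts. A normal share at native expression means the fusion works.

The inherited lines belong to a different question, namely what excess protein does. For that I want an unrelated solute as a leakage control, matched images with a cell outline stain, and overexpression in wild type against empty vector. Only some transporters raise release this way, so I must test ours.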